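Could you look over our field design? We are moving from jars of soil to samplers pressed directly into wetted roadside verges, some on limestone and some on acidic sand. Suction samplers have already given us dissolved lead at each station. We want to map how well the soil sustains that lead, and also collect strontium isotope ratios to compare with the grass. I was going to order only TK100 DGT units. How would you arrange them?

Put a Chelex unit beside each TK100 unit, and map resupply as Chelex DGT lead divided by dissolved lead. Take strontium and isotope ratios from TK100. That resin sheds protons while sampling and appears to dislodge sorbed lead, so it can read some three to ten times higher. Your sandy verges could become false hotspots simply because they buffer acid poorly. Pair the limestone stations too, as carbonate is no guarantee. The evidence covers few soils and the mechanism is unconfirmed, so check pH under some units against the surrounding ground.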